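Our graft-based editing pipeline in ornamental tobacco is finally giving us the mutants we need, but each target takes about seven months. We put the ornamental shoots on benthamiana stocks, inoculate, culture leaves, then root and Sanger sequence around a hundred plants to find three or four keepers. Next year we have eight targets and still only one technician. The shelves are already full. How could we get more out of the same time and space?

First, try reversing the graft. Make the ornamental the rootstock, keeping several leaves and their buds, inoculate a healed benthamiana scion, and culture symptomatic leaves from the ornamental's side shoots. With eggplant mottled dwarf virus vectors, this can roughly triple editing in tobacco, probably because rootstocks become more thoroughly infected. The gain may differ with your plant or vector, so compare leaf editing in both orientations on the next target before switching all eight.

I'd also genotype shoots before rooting and discard the failures there. At present about 96% of your rooting space and effort goes to plants you throw away. Take a small leaf piece once each shoot has a few leaves, hold the shoots on numbered plates, and root only the best eight to ten. Retest new growth after rooting, because early shoots can be chimeric.

Use crude extracts in 96-well plates and pooled, barcoded amplicon sequencing, which resolves tobacco's gene copies and mixed alleles better than Sanger. If turnaround is slow, prescreen for loss of a restriction site at the cut, where there is one, and Sanger only the candidates.

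Next, raise the keeper rate by measuring editing in several ornamental leaves and culturing only the best. Where all four alleles must be hit, modest gains can cut the number of shoots considerably. Still, budget for an edited fraction of shoots only about half the leaf figure, as infected cells seem to regenerate poorly. Testing two or three guides per target first also avoids losing seven months to a weak one.

Start two targets every six weeks or so to spread the technician's load, and keep stocks and scions coming continuously. Combine guides only where you want the mutations together or can segregate them later. If seed propagation suits the line, keep partial mutants as a fallback, since selfing can finish the job.

On the next target, also root a batch of early rejects to check that the screen isn't losing keepers.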